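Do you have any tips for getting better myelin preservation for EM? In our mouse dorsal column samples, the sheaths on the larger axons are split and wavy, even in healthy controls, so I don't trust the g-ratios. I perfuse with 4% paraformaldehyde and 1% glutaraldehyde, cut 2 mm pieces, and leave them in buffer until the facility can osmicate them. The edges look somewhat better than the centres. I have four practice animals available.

Better edges suggest that fixative and osmium aren't reaching the centres, so thinner pieces should help most. Your glutaraldehyde is also low, and myelin lipids remain poorly stabilised until osmication.

1. Perfuse with fresh EM-grade 2.5% glutaraldehyde and 2 to 4% paraformaldehyde in 0.1 M phosphate or cacodylate, pH 7.4. Keep the flush under 30 seconds, then run about 50 ml at 5 to 10 ml/min.
2. Postfix overnight at 4°C, and dissect without stretching or pinching the cord.
3. Cut transverse slices no thicker than 0.5 mm, ideally 200 µm on a vibratome.
4. Book osmication for the next day. Ask for 1 to 2% osmium for two hours, followed by graded dehydration and slow resin infiltration.

Try this on two animals, splitting each cord to compare prompt osmication with your usual wait, and plain osmium with osmium plus 1.5% potassium ferrocyanide. Check toluidine blue semithins before booking EM time, then confirm the best condition in the other two.

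Pale centres point to poor osmium penetration, while blood-filled vessels implicate the perfusion. If splitting persists throughout well-perfused slices, review dehydration and embedding with the facility.

Even good preparations have a few split large sheaths. Set exclusion rules beforehand and record exclusions by axon size, because dropping large fibres biases g-ratios.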